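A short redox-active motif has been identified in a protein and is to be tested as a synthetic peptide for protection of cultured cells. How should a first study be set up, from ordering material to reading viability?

Start by finding the dose that cells tolerate, then test protection against a calibrated insult alongside an inactive control peptide.

1. Order 10 to 20 mg at 95% purity or better, with HPLC, mass and net peptide content data. For an internal motif, acetylate and amidate the ends to mimic the parent protein and slow degradation. This matters especially with terminal cysteines, where free ends can make an otherwise protective peptide toxic. Suppliers leave ends free by default, so check the certificate for Ac- and -NH2. Specify the redox state, and request acetate or chloride salt, because trifluoroacetate can affect viability.
2. Order controls to the same specification. For a cysteine motif, a serine-substituted version tests thiol dependence, while a scrambled version tests whether residue order matters.
3. Store dry aliquots at minus 20 °C or colder. Dissolve fresh at about 10 mM in degassed water, check free thiols with Ellman's reagent, and confirm that dosing leaves the medium's pH unchanged. If thiols are low, reduce with at least one dithiothreitol per disulfide for 30 minutes at 37 °C, matching carryover in all controls. If DMSO is necessary, keep it near 0.1% in culture and avoid storing the stock, since it oxidises thiols.
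4. Seed roughly 5,000 to 10,000 adherent cells per well in 96-well plates the day before. Keep density and serum lot constant, as both alter oxidant sensitivity.
5. Test peptide alone from 1 to 500 µM for 24 hours, looking for about 90% viability or more. If it is toxic, recheck the termini and try catalase, since thiols can generate peroxide in medium.
6. Titrate the insult to leave about 50% viability. For hydrogen peroxide, 50 to 1,000 µM is a reasonable starting range.
7. Pretreat with tolerated doses for one to two hours, then challenge. Include vehicle, insult-only and control peptide wells, with neutralised N-acetylcysteine at 1 to 5 mM as a positive control. A washout arm helps distinguish cellular protection from scavenging in the medium.
8. Read ATP at 24 hours and confirm by dye exclusion. Thiols can reduce MTT and resazurin directly, mimicking rescue. Use triplicate wells, cell-free blanks and three independent experiments.

If nothing protects, try longer pretreatment, reduced serum or a cell-penetrating version before abandoning the motif, because breakdown and poor uptake commonly limit short peptides.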